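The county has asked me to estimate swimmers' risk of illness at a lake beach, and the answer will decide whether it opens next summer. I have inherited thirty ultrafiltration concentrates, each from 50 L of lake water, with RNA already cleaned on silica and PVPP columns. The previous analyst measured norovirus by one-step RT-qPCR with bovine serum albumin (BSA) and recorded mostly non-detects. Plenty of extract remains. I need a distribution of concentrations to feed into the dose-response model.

I should remeasure with T4 gene 32 protein (gp32) at 25 ng/µL, plus non-acetylated BSA at 400 ng/µL, in samples and standards before modeling anything. Humic substances can get through both columns, and BSA alone may win back a cycle at best. Adding gp32 may win back five or more, probably by helping reverse transcription. If the old counts are a hundredfold low, my doses will be too, and the beach could look falsely safe.

Will it work with our kit? Support is thin and labs disagree, so I will spike norovirus RNA into the worst extracts and clean water. I will try neither protein, each alone and both, in triplicate on one plate, and keep whichever fails least and lags least.

Every extract then needs its own norovirus spike, since a surrogate could understate the delay. If it trails water by over two cycles after allowing for native virus, I will dilute or repurify and retest. Negatives that stay inhibited are inconclusive, and I must not enter them as zero doses.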